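To link two amino esters through a sulfamide, chemists often heat an activated precursor with excess base. The link forms, but pure starting materials can emerge as a mixture of stereoisomers, probably because base also removes and returns protons at the stereocentres.

Peptide analysts use triethylamine simply to adjust pH. Traces of aldehyde in it can condense with the peptide's amino end, giving heavier species that invite misassignment. In both cases, a treatment chosen for one task also alters a group that nobody was watching.

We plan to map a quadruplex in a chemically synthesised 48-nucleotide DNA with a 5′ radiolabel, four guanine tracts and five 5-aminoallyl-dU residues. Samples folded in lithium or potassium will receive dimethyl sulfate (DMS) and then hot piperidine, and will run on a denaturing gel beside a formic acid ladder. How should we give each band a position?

Any numbering scheme assumes that we know everything the reagents attack, yet this molecule contains an unusual component. Harsh treatments can turn such components into extra products, which then pass for intended ones.

| Case | Intended change | Additional target |
|---|---|---|
| Sulfamide | Coupling | Stereocentre |
| Peptide | pH adjustment | Amino end |
| Footprint | Cutting at purines | Aminoallyl-dU |

Uncounted extra bands would push assignments progressively toward the 3′ end, crediting protection to the wrong guanines.

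The analogy only tells us where to look. It is a separate, qualitative observation that aminoallyl-dU in enzymatically made DNA is cleaved in both reactions, by an unknown mechanism. Synthetic strands probably behave alike. Since no reagent change is known to prevent this, allow for it in the reading. List A, G and aminoallyl-dU for the ladder, and G and aminoallyl-dU for DMS, then anchor the numbering on a distinctive cluster. Confirm with a thymine version of the strand, which should lack the additional bands.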